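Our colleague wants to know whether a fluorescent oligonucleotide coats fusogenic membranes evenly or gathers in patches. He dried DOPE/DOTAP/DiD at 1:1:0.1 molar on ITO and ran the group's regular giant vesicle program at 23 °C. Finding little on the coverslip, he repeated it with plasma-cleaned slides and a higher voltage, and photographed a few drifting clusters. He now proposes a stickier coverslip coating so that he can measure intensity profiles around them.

The preparation needs to be repeated in the cold before any profiles are measured. Those clusters are probably multivesicular, and their overlapping membranes could pass for patches. A new coating cannot turn them into single vesicles.

His adjustments addressed charge, but the likelier obstacle is the DiD. At about 5 mol%, it encourages DOPE/DOTAP bilayers to link up even at bench temperature, whereas swelling needs layers that can peel apart. The labeled mixture is lamellar when cold. This explanation is inferred, and he can test the remedy by changing only the temperature.

He should keep the plasma cleaning and raised amplitude, fill with 150 mM sucrose, and hold the chamber at a measured 3 ± 1 °C throughout three hours of swelling. He should then transfer into glucose of equal osmolarity, allow 30 minutes at 20 °C, and select only vesicles that have sunk.

Finally, he should image them before adding oligonucleotide. Good vesicles of this composition can already have domains about twice as bright as their surroundings, which must not be attributed to binding.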